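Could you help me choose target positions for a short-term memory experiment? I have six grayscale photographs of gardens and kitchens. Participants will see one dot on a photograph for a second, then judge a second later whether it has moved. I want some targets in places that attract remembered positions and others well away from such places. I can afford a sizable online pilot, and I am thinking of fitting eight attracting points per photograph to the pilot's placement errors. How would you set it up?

The usual pilot collects single reproductions and fits a chosen number of prototypes, but that would give you a poor guide to these photographs. Remembered positions in natural scenes gather in graded regions that even 20 prototypes approximate badly. A target far from all eight fitted points could still lie in a dense region. Spend the pilot on serial reproduction instead.

1. For each photograph, draw about 500 starting positions uniformly at random. Each begins a chain.

2. Present the photograph and dot for one second, leave a one-second gap, and have the participant replace the dot with the photograph randomly displaced on screen.

3. Make that answer the stimulus for a person who has not yet served in that chain. Continue for about 20 iterations. Budget roughly 10,000 responses per photograph, or 60,000 altogether. One person can contribute to many chains.

4. Check that the distribution is no longer changing across the closing iterations.

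5. Apply Gaussian smoothing to the last positions, using a width of 0.04 of image size. Note where each region lies, how strong it is and how elongated it is. Edge or corner detectors are no substitute, as they do not fully predict the clusters.

6. Read the density at each candidate target, and draw your two sets from high-density and low-density areas. This matters for your task because people detect small shifts better in the dense regions.

Keep exposure and image quality the same in the pilot and main experiment. Cutting viewing to 200 to 300 milliseconds simplifies the map, while added noise or low contrast changes it.

The number of peaks will vary with smoothing and sample size, so if you quote one, give the kernel width and viewing conditions. You need no count to choose targets. Select them by density, and publish the six maps with your targets marked.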